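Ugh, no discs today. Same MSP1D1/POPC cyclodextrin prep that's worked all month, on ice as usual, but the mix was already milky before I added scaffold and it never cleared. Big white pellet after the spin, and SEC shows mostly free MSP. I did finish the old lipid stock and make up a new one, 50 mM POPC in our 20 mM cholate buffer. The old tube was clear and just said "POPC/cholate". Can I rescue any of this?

Yes, the lipid and probably the MSP. Your new stock almost certainly has too little cholate: 50 mM POPC needs about 100 mM, so you had vesicles, which MSP barely converts.

1. Add solid sodium cholate to the stock to reach 100 mM total (about 34 mg extra per ml). Warm and bath sonicate until clear. If it clears, that's your confirmation.
2. Pool and concentrate the free MSP peak, and reuse it if a gel looks clean. Discard the pellet, as any target protein in it is probably lost.
3. Run a small empty assembly, with cholate at twice the lipid and at least 14 mM. Check it's clear before adding scaffold, and match the cyclodextrin to total cholate at your usual ratio.

Put both concentrations on the new label.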